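How much of something is present depends on how fast it goes, as well as how fast it comes. The receptor IL-10RB, once taken into a cell, is rarely photographed in compartments carrying the autophagy marker LC3, probably because contact is fleeting. Slowing its onward passage and destruction reveals considerable overlap.

Likewise, new histones settle on repaired yeast DNA without any clear rise in their characteristic acetyl mark. Inhibiting sirtuins, enzymes that probably strip it off, exposes a temporary increase. Each snapshot understates arrivals.

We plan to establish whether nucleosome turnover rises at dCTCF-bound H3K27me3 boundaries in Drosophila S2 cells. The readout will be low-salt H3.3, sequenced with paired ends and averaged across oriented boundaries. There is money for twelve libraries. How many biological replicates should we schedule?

Replicating this readout would only sharpen an ambiguous number. Bound H3.3, like receptor or acetyl mark, depends on residence time, and prolonged residence could mimic rapid exchange.

That cause is conjectural. Nevertheless, averages from one fly line show H3.3 peaking at these boundaries while turnover dips below its flanks. GAF sites rise in both. Since removal is part of what we want to measure, use labelling rather than an inhibitor.

1. Split each of three cultures among H3.3, CATCH-IT labelling of new histones, nucleosome density and input.
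2. Analyse dCTCF boundaries separately, with GAF sites as the positive control.
3. Judge direction from labelling, accounting for occupancy.
4. Base further replication on its variability, since no effect size is established.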